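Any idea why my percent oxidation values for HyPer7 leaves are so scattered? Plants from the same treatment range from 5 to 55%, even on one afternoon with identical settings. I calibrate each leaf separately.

My best bet is the calibration. Each percentage depends on two endpoints, so uneven infiltration can turn similar leaves into very different numbers. HyPer7 also responds sluggishly to DTT, and leaves destroy peroxide quickly.

Plot the resting, reduced and oxidised ratios for each leaf you already have, and see which varies:

1. If resting ratios are tight but endpoints scatter, improve delivery. Vacuum infiltrate discs with fresh 10 to 20 mM DTT, wash thoroughly, then infiltrate 10 to 100 mM peroxide, following DTT to a plateau and peroxide to its peak, which can fade within minutes.
2. If resting ratios scatter mainly in dim leaves, suspect autofluorescence at 405 nm. Subtract background measured in untransformed leaves, set a minimum brightness, and avoid damaged cells.
3. If bright leaves scatter too, handling or light may be causing real oxidation. Match leaf age and cell layer, allow the same dark rest after cutting (an hour is a reasonable start), and focus with minimal light.

For the next run, calibrate three discs per leaf from four plants. Disagreement within a leaf points to technique, while consistent differences between plants suggest biology.

If the endpoints stay noisy, pool them from well infiltrated leaves of the same line and session, or report background-subtracted 488/405 ratios, which are widely accepted for HyPer7. In lines with altered redox balance, DTT can oxidise the sensor, so use it as their minimum only if it lowers the ratio relative to mock.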